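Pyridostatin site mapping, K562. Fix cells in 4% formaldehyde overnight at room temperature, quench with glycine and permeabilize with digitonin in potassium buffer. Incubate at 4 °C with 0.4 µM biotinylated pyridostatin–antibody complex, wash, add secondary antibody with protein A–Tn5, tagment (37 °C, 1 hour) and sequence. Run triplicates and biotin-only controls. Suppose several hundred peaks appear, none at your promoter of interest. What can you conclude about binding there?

A missing peak is informative only if a bound site could have been reached, tagmented and recovered. Probe supply is unlikely to limit this. Assuming 100 µL, 0.4 µM provides about 2 × 10¹³ complexes, against roughly 10⁹ to 10¹⁰ sites in 100,000 cells.

Fixation is a much larger concern. Tethered Tn5 methods normally use native or lightly fixed cells, for example 0.1% formaldehyde for two minutes. Using 4% for about 16 hours gives roughly 20,000 times that exposure, measured as concentration multiplied by time. The chemistry will not scale linearly, but crosslinking will be extensive. The fixative is also about 1.3 M, so a customary 0.125 M glycine quench would be outmatched tenfold unless the cells were washed first, and quenching cannot undo established crosslinks.

The resulting mesh must admit antibody complexes and protein A–Tn5, each around 10 nm or more across. Formaldehyde also modifies exposed bases, potentially altering quadruplex folding, and protein-linked DNA tagments and amplifies poorly. An hour at 37 °C reverses very little of this, and no dedicated reversal is specified. Losing a weak peak might take only a severalfold drop in recovery, which is very plausible here.

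The yield fits that explanation. A quadruplex ligand would be expected to give thousands to tens of thousands of peaks, so several hundred probably represent the strongest or most accessible survivors, perhaps with some artefacts. Triplicates would share this bias, and biotin-only controls reveal background but cannot reveal lost sites.

Nothing reliable can therefore be concluded about binding at the promoter, because the map is probably badly incomplete through overfixation. The experiment should be repeated with unfixed cells or about 0.1% formaldehyde for two minutes, checking library complexity and recovery of known quadruplex promoters such as MYC. Only if those succeed would a missing peak argue against binding.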